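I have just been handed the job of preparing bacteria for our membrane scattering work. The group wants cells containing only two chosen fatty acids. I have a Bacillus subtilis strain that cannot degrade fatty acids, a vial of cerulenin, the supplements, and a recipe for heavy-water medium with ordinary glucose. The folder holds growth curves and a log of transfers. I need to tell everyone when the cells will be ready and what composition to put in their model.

Records like these come from growing cells, reading their turbidity and diluting them again, so nothing in my folder measures a lipid. I can calculate an inherited fraction of D^(-n) for n passages at dilution factor D, with regrowth to equal density. Two rounds at 1:20 give 0.25%. But that equals the native fraction only if synthesis shuts off totally from the first minute, which I cannot assume.

I should order supplies for five to eight passages, since clearing the old chains and adapting can take that long. The range is thinly supported, and the idea that leftover synthesis causes the lag is unproven. I will have to find my own endpoint.

My priority, then, is booking GC/MS time for methyl esters from every passage. Iso-branched chains and anteiso-17:0 will be my markers, because I am not feeding them. Anything synthesized in this medium will be partly deuterated, eluting earlier and more broadly than its unlabeled counterpart, so the spectra will reveal even homemade palmitate.

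At the bench, I will first ease the cells into heavy water in stages. Next I will test this cerulenin batch around 50 µg/mL, looking for arrest that fatty acids can rescue. Each flask gets 8 mg/L each of palmitic and anteiso-pentadecanoic acids, 10 g/L fatty-acid-free albumin, and fresh inhibitor just before inoculation. I will transfer 1:20 at an OD600 of 0.8–1.0, always beside an inhibited culture without fatty acids. Growth there tells me the block failed, though no growth cannot rule out a trickle of synthesis.

I will stop when native chains drop below our agreed tolerance, and revisit the inhibitor if they plateau. Then I will measure the final pellet and weight each chain's labeling by its actual abundance for the model. Anything taken early and unanalyzed gets marked with its passage number and "native content unknown."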